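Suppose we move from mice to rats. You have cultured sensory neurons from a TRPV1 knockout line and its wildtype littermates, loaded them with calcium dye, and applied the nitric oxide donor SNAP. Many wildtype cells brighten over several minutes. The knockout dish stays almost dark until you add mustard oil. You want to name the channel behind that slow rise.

It could still be TRPA1. In mouse cultures, deleting TRPV1 can almost silence TRPA1's response to SNAP, although mustard oil works and acute TRPV1 blockade mostly spares it. So block each channel acutely in wildtype cells, and try reviving the knockouts by sensitizing them with forskolin and m-3M3FBS. Survival under TRPV1 blockade, together with rescue, suggests a weakened partner. The evidence is slim, labs differ, and weak agonists such as lidocaine and hemin keep many responders. Pilot your agonist in your rats, measuring response size alongside counts.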